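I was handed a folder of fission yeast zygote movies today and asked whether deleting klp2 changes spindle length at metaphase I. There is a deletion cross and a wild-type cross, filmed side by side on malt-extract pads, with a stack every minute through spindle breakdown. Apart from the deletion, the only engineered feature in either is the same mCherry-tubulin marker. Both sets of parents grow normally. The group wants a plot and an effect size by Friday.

My first question is whether the reference cross really has normal motors. I would doubt that if Klp2, Pkl1 or Cut7 were fused to a fluorescent protein. Such fusions can support good growth and sporulation while behaving like partial mutants in meiosis I. I would then need to compare tagged and untagged strains across divisions and media, and keep only the spindle phases that agreed.

Here the fluorescence comes from tubulin alone. Every motor present is the native protein, so there is no motor fusion to validate. The marker and the pad conditions are shared, which leaves the deletion as the difference between the crosses.

I can do the ordinary comparison. I will trace pole-to-pole length in each zygote, find the plateau between assembly and anaphase elongation, and average it to get one value per cell. Then I will plot those values by genotype and report the difference in means with a confidence interval, noting any spindles that never reach a plateau. The movies in hand cover the job.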